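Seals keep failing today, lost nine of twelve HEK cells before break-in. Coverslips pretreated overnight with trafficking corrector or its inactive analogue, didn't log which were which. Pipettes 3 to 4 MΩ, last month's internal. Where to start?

I'll start with an untreated coverslip and freshly pulled, fire-polished pipettes, since dirty tips or poor cells are my likeliest problems, and 3 to 4 MΩ is fine. I'll thaw another internal aliquot, filter it at 0.22 µm, and check that it's about 10 mOsm below the bath. The holder also needs to hold pressure, with no tip drift.

If untreated cells seal, I'll retry the treated ones with the same setup. Failure there points to the compounds or overnight DMSO. I'd then check viability with each compound against vehicle, since an analogue that's inactive at the target can still harm cells. If nothing seals, I'll make fresh solutions, then replate a lower passage.

Today's losses can't be pinned on either compound, and the three surviving cells can't go into the comparison without treatment labels. Next round, I'll code the dishes, include a vehicle group and log every attempt by coverslip.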